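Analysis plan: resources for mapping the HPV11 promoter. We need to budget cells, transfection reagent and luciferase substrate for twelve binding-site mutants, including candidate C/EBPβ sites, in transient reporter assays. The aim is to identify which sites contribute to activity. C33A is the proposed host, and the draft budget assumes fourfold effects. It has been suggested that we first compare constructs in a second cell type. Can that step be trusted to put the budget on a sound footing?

Without that step, we could spend the budget on effects our host barely shows. Mutating an activating C/EBPβ site in HPV18 or HPV33 lowers activity about fourfold in HeLa and little or not at all in C33A. Including HeLa reveals those sites. For HPV11 and for other factors, the comparison is a reasonable safeguard, though the effect sizes and the best host could differ.

1. We will fund a pilot first. Because laboratories report differing results, we will check our own C33A and HeLa stocks side by side, with primary keratinocytes if available.

2. Each host will receive wild-type HPV11, the twelve mutants, and an HPV18 wild-type and C/EBPβ-site mutant pair as a positive control. Fifteen constructs in two lines, with duplicate wells and three independent transfections, require 180 wells plus blanks.

3. We will normalise to a co-transfected reporter and calculate log2(mutant/wild type) within each host and transfection.

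4. We will judge hosts by the loss of activity on mutation. A response to overexpressed LAP or to loss of a repressive site will not qualify a line, since the HPV33 promoter shows both in C33A. For other factors, we will seek a matching activating-site control.

5. We will estimate the number of independent transfections as roughly 8(s/d)² + 2, where s is the standard deviation of the log ratios and d is the log effect to be detected, guided by the pilot in that host. This gives about 80% power at a two-sided 5% level, before allowing for multiple comparisons.

6. We will multiply transfections by constructs and technical wells, then convert that total into cells and reagents.

Sites with no effect in either host will be recorded as undetected in those cells. Sites that show an effect in C33A will be budgeted there. Those revealed only in the comparison cells will be budgeted in those cells and reported as dependent on cell type, and we will place the main order after the pilot.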